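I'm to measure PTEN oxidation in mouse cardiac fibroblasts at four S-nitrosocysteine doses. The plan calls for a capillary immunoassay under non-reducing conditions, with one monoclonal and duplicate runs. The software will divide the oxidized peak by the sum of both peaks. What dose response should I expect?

Everything rests on one small recognition site, and changes that a probe can't register go uncounted. Short PCR targets miss papillomavirus integration that way, whenever the viral genome breaks somewhere else. My antibody might overlook the oxidized molecules, giving a falsely shallow curve.

On blots of rat smooth muscle cells, S-nitrosocysteine can leave PTEN barely detectable by one monoclonal, probably through a masked epitope. I can only suspect the same here. I'll quantify loss of the reduced peak against untreated cells, normalized to total protein, and split lysates among vehicle, 20 mM DTT and 20 mM ascorbate for 30 minutes. A shrinking peak sum that DTT restores would expose the undercount, and no recovery with ascorbate would point to a disulfide.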